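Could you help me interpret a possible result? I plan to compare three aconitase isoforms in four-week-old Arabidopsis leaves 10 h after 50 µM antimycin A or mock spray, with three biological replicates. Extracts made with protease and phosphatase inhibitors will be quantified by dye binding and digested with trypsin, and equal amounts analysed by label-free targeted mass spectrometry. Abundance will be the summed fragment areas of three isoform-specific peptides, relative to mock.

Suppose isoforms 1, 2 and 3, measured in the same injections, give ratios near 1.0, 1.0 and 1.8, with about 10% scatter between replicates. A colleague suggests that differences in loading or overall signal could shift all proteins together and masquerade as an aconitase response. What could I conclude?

Once antimycin A enters a leaf cell, it blocks complex III, increases superoxide production and prompts signalling to the nucleus. Over the following hours, the cell adjusts protein synthesis and turnover. Ten hours allows new protein to accumulate, and mock leaves experience the same wetting and time of day. With prompt harvesting and inhibitors in the extract, abundance should change little afterwards.

A loading or overall signal difference would act on all three isoforms, because they share each digest and injection. To explain the result, it would have to raise isoform 3 by 80% while isoforms 1 and 2 both happened to fall by about 44%, hiding the same shift. That is implausible, and the rise is well beyond the 10% scatter.

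The enzyme itself may experience oxidation of its iron-sulfur cluster or altered phosphorylation. Cluster loss affects activity but leaves the tryptic peptides largely measurable. Phosphorylation could remove a peptide from its monitored mass, but mimicking this rise would require nearly half of the summed signal to be hidden in mock leaves and released by treatment. That is unlikely across three peptides, and agreement among their individual ratios would settle it.

The result would support a selective increase of about 1.8-fold in aconitase 3 protein per unit of extracted leaf protein at 10 hours, with no detectable change in isoforms 1 and 2. It would not establish higher enzyme activity or distinguish faster synthesis from slower degradation.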